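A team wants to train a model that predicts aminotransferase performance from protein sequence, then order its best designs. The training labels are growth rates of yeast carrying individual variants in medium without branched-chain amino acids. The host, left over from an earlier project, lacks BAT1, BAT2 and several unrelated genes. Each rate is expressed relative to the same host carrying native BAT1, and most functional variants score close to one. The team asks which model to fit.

Why might these labels mislead any model?

An inherited defect may cap growth, giving mediocre and excellent variants equal scores. Normalising to BAT1 in that host conceals the cap.

What should be measured before training?

Grow the wild-type parent, BAT1 rescue and empty-vector host in the assay medium. Fit exponential slopes of ln(OD) against time, and divide the rescue's slope by the wild type's.

What if that fraction is very low?

Delete only BAT1 and BAT2 in a healthy parent using Cas9, repeat the controls, and remeasure every variant before fitting anything.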